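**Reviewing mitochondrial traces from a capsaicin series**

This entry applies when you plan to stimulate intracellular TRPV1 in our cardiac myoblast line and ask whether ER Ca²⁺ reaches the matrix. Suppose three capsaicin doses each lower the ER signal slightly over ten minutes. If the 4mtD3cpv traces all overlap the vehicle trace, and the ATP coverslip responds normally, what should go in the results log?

1. **Log the result as unresolved.** A probe can report a large ATP transient and miss a small, slow change. This is known for 4mtD3cpv with resiniferatoxin in transformed H9c2 cells, so it is a risk to check with capsaicin.

2. **Repeat the series with mito-R-GECO1.** This is the essential step, because that probe can rise where 4mtD3cpv stays level, probably owing to its higher Ca²⁺ affinity. Run 4mtD3cpv on sister coverslips for comparison.

3. **Record vehicle for the same ten minutes.** Mito-R-GECO1 has no ratiometric correction, and drift can resemble a gradual response.

4. **Include a matrix pH control.** R-GECO1 is pH-sensitive, so part of a rise could be unrelated to Ca²⁺.

5. **Compare resting levels using 4mtD3cpv.** Raw R-GECO1 brightness varies with expression.

6. **Update the log.** If mito-R-GECO1 alone rises, enter uptake once you have excluded pH or removed the rise by blocking the mitochondrial Ca²⁺ uniporter. If both probes see only ATP across a dose titration with verified ER release, enter "no detectable transfer."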